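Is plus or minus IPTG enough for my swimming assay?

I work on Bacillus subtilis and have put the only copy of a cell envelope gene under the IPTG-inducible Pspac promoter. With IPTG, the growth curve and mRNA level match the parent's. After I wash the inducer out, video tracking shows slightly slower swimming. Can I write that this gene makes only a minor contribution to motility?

A strain with a replaced promoter can be a partial mutant even in the "on" condition, with normal growth and mRNA. Withdrawing inducer, just like adding repressor, shows only the further loss.

Put a copy with its native promoter at amyE, then track that strain, your depletion strain and wild type, each with and without IPTG. If your induced cells already swim slower than wild type and the extra copy fixes this, your comparison understated the gene's role. Report induced/wild type, depleted/induced and their product. Until then, you can only say that withdrawal slightly slows this strain.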